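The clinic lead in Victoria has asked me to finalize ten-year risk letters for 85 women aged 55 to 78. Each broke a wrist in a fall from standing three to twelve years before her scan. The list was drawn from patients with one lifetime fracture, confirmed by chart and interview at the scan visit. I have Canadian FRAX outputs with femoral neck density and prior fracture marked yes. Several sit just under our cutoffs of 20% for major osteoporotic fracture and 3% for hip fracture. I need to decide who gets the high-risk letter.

These are old fractures, so I should think about whether a plain yes describes them well enough. It fails when it conceals a clinical vertebral fracture or a history of two or more fractures. In either case I would multiply major fracture probability by 1.3, and with multiple fractures I would also multiply hip probability by 1.7. That could easily change a borderline letter.

But this list was selected for one lifetime fracture, and in every woman that fracture was at the wrist. Chart and interview have already confirmed it. Nobody has either of the histories that make the estimate run low, and the ordinary prior fracture input covers a single old wrist fracture adequately. I can use the outputs as they are.

My steps are therefore the routine ones.

1. I will match each result to its patient and check that age, sex, femoral neck density and the other risk factors were transcribed correctly.
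2. I will leave prior fracture as yes, since a diagnosed wrist fracture from a standing fall qualifies. All the injuries are more than two years old, so no recency adjustment arises.
3. I will copy both probabilities directly from Canadian FRAX into the letter file.
4. I will assign the high-risk letter to anyone at or above 20% for major fracture or 3% for hip fracture, and the standard letter to the others.
5. I will state in each letter that the estimate covers ten years and already takes account of her bone density and previous fracture.

A woman at 19% and 2.7% thus gets the standard letter, with those exact figures. Being close to a cutoff is something her physician can discuss with her, but it gives me no reason to raise her score. I will tell the clinic lead that the existing calculations are suitable and prepare the mailing.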